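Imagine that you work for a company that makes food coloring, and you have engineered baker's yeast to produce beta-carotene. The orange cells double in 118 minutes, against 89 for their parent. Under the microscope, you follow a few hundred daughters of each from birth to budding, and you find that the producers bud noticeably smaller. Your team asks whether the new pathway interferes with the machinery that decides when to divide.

Those two doubling times, 118 and 89, are what a yeast physiologist would circle. Across that range, a daughter born at a given size spends nearly the same time in G1 however quickly it grows. Now, the log of budding volume over birth volume equals growth rate times that time. Your producers should therefore gain about a quarter less on this scale with perfectly normal machinery. Judge them by volume and you may diagnose a failed inhibitor, or overlook a true delay.

So use the clock. Take daughters with at least 100 minutes of movie left at birth. Find where the two strains' central 80% of birth sizes overlap, and slice that range into ten equally wide bins. In each, subtract the parent's median G1 duration from the producer's, and then average. If the answer lies within the spread of parental replicates, slow growth explains the small cells. A clearly negative answer suggests early exit, and a positive one suggests delay.

This rule comes from changing nutrients, so extending it to engineered strains is an assumption. Slow the parent to about 118 minutes with another carbon source and check that its size-matched timing holds.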